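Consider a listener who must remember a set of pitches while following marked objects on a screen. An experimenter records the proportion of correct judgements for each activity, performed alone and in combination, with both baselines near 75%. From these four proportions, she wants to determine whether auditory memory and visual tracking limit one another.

Each measured cost, logit(single accuracy) minus logit(dual accuracy), reflects both competition and allocation. Suppose the tasks share capacity. If tracking occurs within the pitch delay and receives priority, it keeps its usual share. Its cost then approaches zero while memory pays, however well matched the baselines are.

Revealing both costs therefore requires equal treatment. Begin the pitches and target cues together, present both probes together, and only then request one randomly chosen answer. Both tasks now matter equally long. Transfer to sound is uncertain, so verify both costs listener by listener.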